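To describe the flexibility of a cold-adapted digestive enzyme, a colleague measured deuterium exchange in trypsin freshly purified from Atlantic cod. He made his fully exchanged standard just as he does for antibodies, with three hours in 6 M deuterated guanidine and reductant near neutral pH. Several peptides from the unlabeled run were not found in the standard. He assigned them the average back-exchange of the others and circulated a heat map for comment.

The averaged values should be withdrawn, because back-exchange differs from one peptide to the next. The antibody recipe also overlooks that trypsin is a protease. Molecules that remain active briefly in guanidine may attack those already unfolded. See whether the absent peptides contain lysine or arginine, after which trypsin cuts.

Then remake the standard in two versions. Preincubate the first with a saturating active-site inhibitor while it is still folded, and show by assay that it is inactive. Add only the inhibitor's solvent to the second. This version is needed because a covalently bound inhibitor can mask the peptide carrying the catalytic serine. Take both through the original incubation, matching the deuterium content of the labeling buffer.

There is little direct evidence on how widely this problem occurs, so let the pair decide. Recovery of the missing peptides with inhibitor points to self-digestion, and peptides common to both should agree in centroid. Redraw the map using inhibited values for recovered peptides and the uninhibited value for the catalytic peptide, if detectable. Show any remainder separately as uncorrected uptake.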